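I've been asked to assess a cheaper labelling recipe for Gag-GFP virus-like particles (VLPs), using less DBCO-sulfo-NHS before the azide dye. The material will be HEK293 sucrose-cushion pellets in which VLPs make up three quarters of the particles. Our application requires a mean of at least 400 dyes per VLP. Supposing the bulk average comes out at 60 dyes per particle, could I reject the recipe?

I'd be judging one population from a reading that includes others, and their contributions make the target look larger. Calipers do this to small mouse cheek tumours by taking in muscle as well. In my pellets, extracellular vesicles could hold almost all the dye, so a handsome average might conceal barely labelled VLPs.

To fool me, though, that extra signal would have to lift a failure into a pass, and I am supposing a failure. Even if every dye sat on a VLP, the mean would be 60 divided by 0.75, or 80, a fifth of what we need. Any dye on vesicles only lowers it.

Mock vesicles and two-colour imaging couldn't change this decision. I'll run the normal bulk assay and, if it gives 60, reject the recipe.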